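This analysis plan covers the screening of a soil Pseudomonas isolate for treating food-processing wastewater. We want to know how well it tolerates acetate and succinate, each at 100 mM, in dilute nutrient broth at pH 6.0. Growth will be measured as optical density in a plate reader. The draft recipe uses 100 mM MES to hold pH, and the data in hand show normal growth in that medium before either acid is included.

Each optical density will reflect the acid, the buffer and anything they do jointly. Growth in MES alone says nothing about that joint effect, which could enlarge or even reverse an acid's apparent influence. The evidence concerns phosphate and is thin, so we will test MES directly.

Acetate, succinate and acid-free broth will each be prepared with 0, 10, 50 and 100 mM MES, adjusted to pH 6.0, and inoculated from three independent cultures. Blank-corrected readings will be expressed relative to acid-free wells with equal MES. We will fit density against acid, MES and their interaction.

Separate sodium chloride controls will match each acid's ionic strength, I = ½Σcz², summing molar concentration times squared charge over all ions. Acetate contributes about 0.10 M and succinate about 0.25 M.

The main estimate will use the least MES that keeps pH within 0.3 units. If acid consumption raises pH, we will try earlier readings first. Effects that vary with MES will be reported by level with final pH, since drift could also explain them.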